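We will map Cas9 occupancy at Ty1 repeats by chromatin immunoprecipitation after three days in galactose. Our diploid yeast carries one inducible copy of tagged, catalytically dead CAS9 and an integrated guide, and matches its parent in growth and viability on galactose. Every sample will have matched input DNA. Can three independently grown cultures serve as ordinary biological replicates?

Review: Repeat abundance could inflate the signal, but the matched inputs account for that.

Days of growth with an induced construct raise the question of whether each flask will be overrun by cells that abandon it. Sugar-deficient hamster cell stocks, for example, can become mostly sugar producers, of unknown origin. With active Cas9 at Ty1, long induction leaves rare survivors that mostly lack CAS9, probably lost through cutting, and carry about three alterations, much as after a pulse.

Such enrichment requires an advantage to losing the construct. This protein cuts nothing and costs neither growth nor viability, so rare cells without it will stay rare. Keep the three-day schedule, normalise each sample to its input, and analyse the cultures as three replicates.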